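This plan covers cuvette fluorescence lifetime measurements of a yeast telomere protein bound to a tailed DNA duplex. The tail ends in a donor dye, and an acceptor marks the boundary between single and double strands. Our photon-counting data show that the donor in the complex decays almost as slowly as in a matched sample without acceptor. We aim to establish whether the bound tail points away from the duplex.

Weak transfer to the boundary cannot settle this, because the tail could curl onto a different patch of helix with little effect on the lifetime. We will therefore compare the present acceptor with others roughly four and eight base pairs inward, holding the donor and conditions fixed. For each, bare and bound, we will calculate E = 1 − τDA/τD from amplitude-weighted donor lifetimes with and without acceptor, and look for a short-lived component. Strong transfer at an inner site would suggest looping. Averaging can hide rare visits, so negative results will need single-molecule confirmation.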